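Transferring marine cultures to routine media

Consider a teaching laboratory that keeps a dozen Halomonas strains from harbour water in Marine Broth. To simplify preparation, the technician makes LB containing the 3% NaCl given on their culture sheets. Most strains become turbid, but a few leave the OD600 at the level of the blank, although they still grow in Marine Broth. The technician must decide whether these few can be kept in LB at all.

A recommended salt concentration applies to the medium in which it was determined. In LB, Halomonas often require more, for reasons that remain unknown, so a clear tube does not demonstrate a missing marine nutrient. Before trying supplements, raise total NaCl to 80 g per litre, counting any in the powder. Expect this alone to recover about three in four low-salt failures. Use 20 g per litre as the fallback, allow two weeks from frozen stock, and verify growth by subculture. Strains that fail at 2%, 3% and 8% stay in Marine Broth.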